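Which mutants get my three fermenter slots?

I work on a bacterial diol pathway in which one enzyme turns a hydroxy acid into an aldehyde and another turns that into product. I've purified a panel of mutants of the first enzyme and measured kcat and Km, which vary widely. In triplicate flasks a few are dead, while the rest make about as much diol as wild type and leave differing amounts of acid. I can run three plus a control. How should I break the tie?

Most people take the fastest mutants or those leaving the least acid, but that assumes leftover acid always means insufficient activity. If aldehyde appears faster than your second enzyme removes it, it can damage cells and enzymes or get oxidized back to acid, burning ATP and NADPH for nothing. Flasks run at lower flux and may never show this. A much weaker mutant can thus tie in flasks and come first in the fermenter.

Here is what I'd do.

1. Throw out only the clear failures. Anything that grows normally and roughly matches wild-type titer, given the scatter of your triplicates, stays in, even with extra acid.
2. Work out v = kcat × S/(Km + S) for each survivor at low, middling and high plausible S, and divide by the wild-type value. Check kcat/Km too, since you don't know S inside the cell.
3. Give one slot to the slowest survivor. This is the choice that matters most, because ordinary rankings would never make it. Give another to the best flask producer, and use the last to fill the biggest hole in the activity range. Keep this spread even when titers tie.
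4. Take time courses of diol, acid and biomass, with aldehyde if possible. If less activity brings better growth and conversion, suspect overload, and test that separately by turning expression down.
5. Rerun the winner and put it through fed-batch before mutating further. A batch winner can still stall during feeding.
6. If it stalls, look at the downstream enzyme and its cofactor. An NADH-using aldehyde reductase is worth trying, and its benefit may show only in fed-batch. More of the NADPH-dependent enzyme, or added NADPH regeneration, can backfire.

The evidence here is thin, and the aldehyde explanation is inferred, so let your runs decide. Favor speed if your intermediate is harmless, or if stronger expression raises fermenter titer without hurting growth.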